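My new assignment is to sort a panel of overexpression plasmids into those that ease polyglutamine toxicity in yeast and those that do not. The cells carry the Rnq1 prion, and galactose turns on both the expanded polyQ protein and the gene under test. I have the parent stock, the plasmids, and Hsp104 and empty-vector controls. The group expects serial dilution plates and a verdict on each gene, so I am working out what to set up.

My first instinct is to grow the cells uninduced, drop them on galactose, and ignore lone colonies. But that asks a protein to protect the cell almost as soon as its gene turns on. With strong polyQ expression, aggregation is nearly universal in roughly six hours. Hsp104 itself could look patchy, and I would throw away good genes.

So the essential step is to induce overnight before spotting. Active genes should then yield solid patches, while inactive ones still fail. The likely reason is slow loss of Rnq1 seeds followed by outgrowth of protected cells. Neither the generality nor the mechanism is firmly established, which is why I will begin by plating the controls with and without that step. I want an induction time that gives smooth Hsp104 growth and continued vector inhibition. I will not let it stretch into extended passaging, because a week in galactose can increase soluble Rnq1 without any suppressor.

For the panel, I need new transformants from a single [RNQ+] stock, all of the same age, as older suppressor lines may have shed their seeds. Several per gene will grow in selective lactate at 30°C. I will divide each culture, leaving one portion in lactate and putting the other in selective medium with 2% galactose overnight. Then I will normalize densities and plate tenfold series of both on selective galactose and glucose.

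Verdicts will depend mostly on whether the induced portion reproducibly gives uniform growth exceeding that of induced vector. Uneven glucose rows are acceptable there, because they report survival as well as loading. For the uninduced portion, I will count the lone colonies and treat any that recur with a gene, but not with vector, as corroboration.

An overnight selection can also favor unrelated escapers, so each positive must survive retransformation and still express polyQ. Finally, I will separate soluble from pelleted Rnq1, and compare candidate with vector after one and seven days of expression without polyQ. If the candidate depletes seeds, I will report that as a route to suppression and leave open whether it protects cells that remain [RNQ+].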